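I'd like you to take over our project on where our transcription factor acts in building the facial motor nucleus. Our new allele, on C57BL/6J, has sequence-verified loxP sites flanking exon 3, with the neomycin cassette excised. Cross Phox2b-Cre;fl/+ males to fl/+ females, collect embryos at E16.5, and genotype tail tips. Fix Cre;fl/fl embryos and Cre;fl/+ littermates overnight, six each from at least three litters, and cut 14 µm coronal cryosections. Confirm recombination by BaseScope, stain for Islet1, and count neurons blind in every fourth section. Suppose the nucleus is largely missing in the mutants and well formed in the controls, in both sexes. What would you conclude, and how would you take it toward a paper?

The tempting reading is that the factor is needed within the Phox2b lineage, so let's ask what else could give us an empty nucleus, normal controls and a convincing BaseScope result. Cre toxicity is unlikely because both groups carry the driver. Recombination in the father's germline could give us a deleted allele, but the maternal copy would still arrive intact, so complete loss would remain conditional. Sampling every fourth section could hardly erase a structure this large.

Our groups differ in another way, though. Only the mutants carry two copies of a new engineered allele. If a loxP site disrupts splicing or an intronic enhancer, fl/fl embryos could lack the factor in other tissues, including those that guide or support these neurons, without any help from Cre. Removing neomycin makes that less likely, but correct sequence doesn't establish normal function. The controls' wild-type copy would hide a recessive defect, and BaseScope would show that deletion occurred without showing that it caused the phenotype. Most floxed alleles are harmless, yet our whole claim about location depends on this one being so.

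We also need care with the word missing. Facial motor neurons arise in rhombomere 4 and migrate to rhombomere 6. An empty destination at E16.5 could reflect failed specification, stalled migration or death. Phox2b-Cre also acts in other populations, so we can't yet claim cell autonomy.

For now, we can be confident that the nucleus fails to form or persist normally, while a requirement in the Phox2b lineage is probable but unproven. I would make one addition before writing: put Cre-negative fl/fl littermates, expected in one eighth of our embryos, through the same counts. If their nuclei are normal, we build the paper around a lineage requirement, leaving the mechanism open. If they share the defect, the allele itself is suspect, and this cross can't tell us where the factor acts.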